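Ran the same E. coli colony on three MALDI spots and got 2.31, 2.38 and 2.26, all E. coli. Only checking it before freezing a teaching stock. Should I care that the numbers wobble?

No, that wobble is normal, and you can go ahead and freeze the stock. On the usual Bruker scale, anything at 2.0 or above is a high-confidence identification, and all three of your spots clear that comfortably with the same name.

The score measures how closely each spectrum matches a library entry. Each spot gets a slightly different amount of cells and crystallises a little differently, so a spread of 0.12 is unremarkable. MALDI can't reliably separate E. coli from Shigella or tell you which strain you have, but for a known teaching strain with a clear history, this check is enough.

Grow the stock from that same colony, or a pure subculture of it. Mix 0.5 mL of fresh overnight LB culture with 0.5 mL of sterile 40 to 50% glycerol in a cryovial and store it at minus 80 °C. Record the strain, source, date and MALDI scores.

It's worth making a master vial and a few working vials now, so that classes never touch the master. When you need a culture, scrape a little from the frozen surface onto a plate without letting the vial thaw.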